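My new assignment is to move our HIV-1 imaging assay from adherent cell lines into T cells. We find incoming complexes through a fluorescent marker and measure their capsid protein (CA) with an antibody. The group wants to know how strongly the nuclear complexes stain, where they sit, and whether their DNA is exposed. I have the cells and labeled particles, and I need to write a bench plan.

Most people would start by copying whatever worked in HeLa-derived cells. There, either PF74 or methanol overcomes the CPSF6 coating that conceals nuclear CA. In SupT1 and activated primary CD4+ T cells, either alone leaves the signal low, and I could mistake that for uncoating. I need the two together, however good the cytoplasmic staining looks.

I also have to split the experiment. PF74 can open capsids, uncover viral DNA and send complexes out of speckles. Position, DNA exposure, integrity and native CPSF6 association must therefore come from cells that never receive it.

For the CA samples, I will wait for nuclear entry, then apply 15 µM PF74 at 37°C for the final 2 hours, beside a DMSO control. The drug stays in while the cells adhere to coated coverslips. After 15 minutes of fixation in 4% formaldehyde and a wash, they get 10 minutes of ice-cold methanol. I cannot assume detergent would substitute. A PBS wash, blocking and antibody staining follow.

Before committing samples, I will run untreated, PF74-only, methanol-only and combined conditions with our antibody. I need to see the marker withstand extraction and PF74 strip CPSF6 from nuclear spots while extranuclear CA holds constant. Stripping alone does not establish antibody access. I will also count marker spots per nucleus against DMSO, as there is no agreement on whether the drug makes them disappear. Shorter pulses still need testing in T cells, so I will try several and choose the briefest that unmasks well. Macrophages or any other new cell type would need this pilot again.

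For analysis, the marker channel will define spots in three dimensions, retaining CA-negative complexes. Each spot's mean CA intensity gets divided by the mean for glass-bound virions in the identically stained DMSO sample. Roughly 0.5 is normal at the envelope, and clustered nuclear capsids can top 1. Claims about individual capsids will have to wait for higher resolution.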